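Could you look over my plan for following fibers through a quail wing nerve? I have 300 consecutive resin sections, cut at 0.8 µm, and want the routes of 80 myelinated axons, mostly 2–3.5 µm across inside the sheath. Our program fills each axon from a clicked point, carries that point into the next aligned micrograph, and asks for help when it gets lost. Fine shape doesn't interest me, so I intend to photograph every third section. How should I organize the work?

Plan on photographing all 300. Your axons have interiors only a few pixels wide, so a slight bend or alignment error puts the carried seed outside them. As the gap widens, failures per step climb faster than the number of steps falls. Every third section would probably mean nearly half again as many corrections overall, even for routes alone.

1. Confirm the sizes from inner areas on one section, using d = 2√(area/π). This advice applies when many are under 4 µm.
2. Capture grayscale images with about ten pixels across an axon, and align them.
3. Before dropping anything, follow the same axons through a short stretch at 0.8, 1.6 and 2.4 µm, including a fair share of the thinnest. Compare total stops over that length. The size of the penalty rests on limited evidence, so your own count matters.
4. Budget axons × images × the stop rate at your chosen spacing.
5. Trace, circling unfillable interiors by hand. Then look for path jumps, sudden area changes and traces running in pale gaps between sheaths.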